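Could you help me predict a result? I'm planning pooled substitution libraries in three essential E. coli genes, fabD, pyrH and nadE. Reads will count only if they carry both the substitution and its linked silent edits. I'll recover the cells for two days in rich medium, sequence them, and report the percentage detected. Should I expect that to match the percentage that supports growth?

Sequencing errors are the usual fear, but requiring the silent edits suppresses those. The weak point is that brief survival is being read as full function. A crippled system can often clear one hurdle and fall at the next. Fly larvae short of moulting hormone may moult once on extra cholesterol, probably through leftover enzyme activity, without being truly rescued.

Recovery is your single moult, so expect your percentages to run high. Defective variants can persist for two days, probably because the enzymes have capacity to spare. Each gene sheds them at its own pace, and I can't predict which of yours will be most inflated.

There is no established correction factor, so measure the excess. Expand overnight, passage triplicate cultures for about 15 generations, and sequence every five. Report all three percentages at the same generation, when none of the libraries is still appreciably losing variants, and go longer if one is.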